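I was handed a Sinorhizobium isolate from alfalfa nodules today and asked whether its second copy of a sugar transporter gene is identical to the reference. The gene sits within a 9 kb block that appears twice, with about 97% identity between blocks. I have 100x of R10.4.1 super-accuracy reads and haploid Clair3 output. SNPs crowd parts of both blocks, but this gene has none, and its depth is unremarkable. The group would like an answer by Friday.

A blank stretch like this can come from a real match, or from divergent copies swapping reads until true alleles are too diluted to call. Swapping can preserve depth, so I cannot yet tell which I have.

I'll mark the block boundaries by aligning the reference to itself, then count differences per 100 bp, including uncalled ones, against the background. Next I need per-base allele fractions for both copies. Nearly pure reference support would be encouraging. Splits far beyond single-copy noise, with one base matching the sister block, would suggest misplacement.

I'll also run Medaka with our basecaller's model, since most alternatives share Clair3's blind spot. Its advantage rests on little evidence, so I'll test its calls against the decisive data, which are reads running well into unique sequence, ideally at both ends. I must count those, see whether the splits disappear, and compare each copy's consensus with the reference. A spanning assembly would also serve. Lingering splits would make me question copy number or culture purity.

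Without copy-specific support, Friday's answer is "no variants called, sequence unresolved."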